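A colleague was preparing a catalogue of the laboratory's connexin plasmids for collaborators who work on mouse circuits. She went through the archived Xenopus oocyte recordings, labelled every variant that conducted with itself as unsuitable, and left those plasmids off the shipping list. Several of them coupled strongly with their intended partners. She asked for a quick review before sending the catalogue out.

The exclusions are premature, because self-coupling in oocytes can be undetectable in mammalian cells and animals. Relabel those plasmids "awaiting mammalian testing", since nobody knows how many will pass. Screen docking in HEK293FT cells, verify delivery to the membrane, and record junctional currents in cells lacking both Cx43 and Cx45. List a pair for mouse validation when its members couple together but neither exceeds background with itself, and the uncertainty rules out a troublesome leak. Recommend redesign only where unwanted coupling also appears in the mammalian assays.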